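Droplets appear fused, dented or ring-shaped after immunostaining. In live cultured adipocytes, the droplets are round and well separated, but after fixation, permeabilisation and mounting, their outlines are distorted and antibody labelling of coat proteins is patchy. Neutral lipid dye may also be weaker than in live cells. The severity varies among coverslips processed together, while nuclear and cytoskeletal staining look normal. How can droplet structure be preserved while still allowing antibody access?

Fix with methanol-free formaldehyde, permeabilise gently with saponin, and mount in an aqueous medium with a spacer, never letting the cells dry. Aldehydes fix proteins but leave the oil core liquid, so droplets remain vulnerable even when nuclei and cytoskeleton look fine. The likely causes, in order, are these:

- Drying or compression best explains the variation among coverslips. Exchange solutions one well at a time, leave a little liquid behind, and incubate in a humid chamber. Use a non-hardening mountant with a spacer of about 120 µm, or image in PBS in glass-bottomed dishes.
- Triton, Tween or alcohol can extract lipid and strip coat proteins, giving weak dye and patchy labelling. Use 0.05% saponin, keeping it in the blocking and antibody solutions because its effect is reversible. Avoid methanol, acetone and methanol-stabilised formalin.
- Underfixation leaves the coat poorly anchored. Use 4% formaldehyde in PBS for 20 to 30 minutes at room temperature.

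After fixing, quench with 50 mM glycine for 10 minutes and block for 45 minutes in saponin with 1% fatty-acid-free BSA. Apply primary antibody overnight at 4 °C and secondary for an hour at room temperature. Finish with BODIPY 493/503 at 1 µg/ml for 15 minutes, rinse, and image that day.

To find the damaging step, follow one dye-stained field while live, after fixation and after permeabilisation, then compare mounted and unmounted samples. Distortion only after mounting implicates pressure or the mountant, whereas fading after detergent indicates extraction. Check rings in transmitted light too, since an intact large droplet can look hollow through optical effects or poor dye penetration.

If saponin gives too little access, try digitonin at about 20 to 50 µg/ml for 5 to 10 minutes. If shape still suffers, add 0.1% glutaraldehyde to the fixative and quench with fresh sodium borohydride, checking that the epitope survives. For an antibody that needs harsh treatment, the fallback is a fluorescently tagged coat protein imaged live.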